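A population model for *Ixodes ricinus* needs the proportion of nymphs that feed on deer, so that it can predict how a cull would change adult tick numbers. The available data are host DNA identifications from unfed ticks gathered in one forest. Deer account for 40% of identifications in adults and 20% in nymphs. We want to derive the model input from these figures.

Adult detections arise from two meals, because larval DNA can survive both molts. It can appear about as often as nymphal DNA, alone or alongside it, so no detection has a known stage.

Let f be the larval fraction of adult detections and N the deer share of nymphal meals. Questing nymphs supply the larval share. Assuming comparable cohorts and detectability, 0.40 = 0.20f + (1 − f)N, so N = (0.40 − 0.20f)/(1 − f).

Model a wide range of f, excluding values that make any host's share negative. Carryover evidence is sparse and mixed across labs, so check it in adults reared on known, differing hosts.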